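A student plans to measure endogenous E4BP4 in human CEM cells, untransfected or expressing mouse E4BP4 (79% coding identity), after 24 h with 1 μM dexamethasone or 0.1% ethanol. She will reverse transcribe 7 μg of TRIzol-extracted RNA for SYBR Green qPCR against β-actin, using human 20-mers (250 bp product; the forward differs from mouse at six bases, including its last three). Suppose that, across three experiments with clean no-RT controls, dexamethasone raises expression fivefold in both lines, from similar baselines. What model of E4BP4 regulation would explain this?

The result fits a model in which dexamethasone, acting through the glucocorticoid receptor, induces E4BP4 without appreciable feedback from E4BP4 protein on its own gene.

If E4BP4 repressed its own transcription, the added mouse protein should lower the endogenous baseline or blunt induction. If it activated its own gene, the baseline or the response should rise. Similar baselines and the same fivefold induction support neither under these conditions.

This reading depends on the assay counting only human transcripts. The forward primer has six mismatches with the mouse sequence, including the three 3′ bases from which the polymerase must extend, so amplification of the mouse transcript should be negligible. The similar baselines agree, since cross-amplification would inflate the signal in the transfected line. The clean no-RT controls exclude a meaningful contribution from genomic DNA, and the ethanol control accounts for the solvent.

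Endogenous E4BP4 therefore behaves as a glucocorticoid-responsive gene whose expression at 24 hours is insensitive to extra E4BP4, whether the receptor acts on it directly or through an intermediate.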